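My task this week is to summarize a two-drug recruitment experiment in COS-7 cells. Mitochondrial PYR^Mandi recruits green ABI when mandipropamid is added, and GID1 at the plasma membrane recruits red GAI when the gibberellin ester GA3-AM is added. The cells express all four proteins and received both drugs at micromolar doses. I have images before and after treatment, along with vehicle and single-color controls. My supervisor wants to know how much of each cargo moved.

Could either drug be driving the other receptor? That becomes a concern when an engineered receptor meets its parent's ligand. Micromolar ABA-AM, for instance, can weakly activate PYR^Mandi, which was derived from an ABA receptor, and then the ABA-AM dose has to come down.

These cells received GA3-AM as their second drug and never saw ABA-AM. GID1 is unrelated to PYR^Mandi and binds a different partner, and the gibberellin and mandipropamid systems are orthogonal. I have no reason to add a selectivity titration or repeat the experiment at lower doses.

I'll do the ordinary analysis. After subtracting background and correcting bleed-through with the single-color controls, I'll divide each cargo's mean intensity at its target by its mean cytosolic intensity. For every cell, I'll calculate the change in that ratio after treatment and compare it with the change under vehicle. Then I'll summarize by independent experiment, attributing mitochondrial ABI recruitment to mandipropamid and membrane GAI recruitment to GA3-AM.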